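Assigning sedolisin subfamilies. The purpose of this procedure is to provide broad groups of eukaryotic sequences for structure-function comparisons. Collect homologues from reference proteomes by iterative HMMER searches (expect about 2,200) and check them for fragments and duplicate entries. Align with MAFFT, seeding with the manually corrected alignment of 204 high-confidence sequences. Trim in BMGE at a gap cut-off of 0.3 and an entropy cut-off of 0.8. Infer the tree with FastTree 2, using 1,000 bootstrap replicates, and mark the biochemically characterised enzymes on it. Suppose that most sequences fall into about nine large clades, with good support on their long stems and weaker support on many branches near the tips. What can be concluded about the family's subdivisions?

Interpretation depends on which branches carry the support. A long, well-supported stem means that many inferred substitutions separate a clade from the rest of the family. Weak support near the tips is expected, because close relatives differ at few positions and trimming removes some of the variable columns that would distinguish them.

The weak branches would matter if the aim were to identify exact orthologues or order recent duplications. Here, however, rearranging sequences within a clade leaves its membership unchanged, and membership is all that the structure-function comparisons require. FastTree is an approximate method, but it is adequate for recovering divisions this pronounced. Fragments and duplicate entries have been checked, and the curated seed helps keep homologous positions aligned, so there is little reason to suspect that the large groups are alignment artefacts.

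Use the supported stems as boundaries, and leave the minority of sequences outside them unassigned. Label each group by its characterised enzymes where these exist, treating their properties as working predictions for the other members. Number the remaining groups, and compare catalytic residues, substrate-binding positions and insertions across all of them.

The eukaryotic sedolisins sampled can be divided into about nine well-supported subfamilies, which are suitable for broad structure-function comparisons, although the fine branching order within them remains partly unresolved.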